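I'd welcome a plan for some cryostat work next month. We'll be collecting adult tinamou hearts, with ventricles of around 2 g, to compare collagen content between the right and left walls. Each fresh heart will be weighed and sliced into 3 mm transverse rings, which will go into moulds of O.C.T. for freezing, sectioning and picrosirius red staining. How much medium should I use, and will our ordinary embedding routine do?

Your ordinary routine will do, with enough O.C.T. to cover the tissue. Volume becomes a concern when intact bird ventricles are injected and frozen, where a full predicted stroke volume is expected to rupture the right wall and half is used instead. Your hearts will already be open rings, so there is no intact chamber to fill.

Lay each ring flat, note which side is the right ventricle, and let medium run into and around it without trapping bubbles. Then freeze, section and stain as you normally would.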